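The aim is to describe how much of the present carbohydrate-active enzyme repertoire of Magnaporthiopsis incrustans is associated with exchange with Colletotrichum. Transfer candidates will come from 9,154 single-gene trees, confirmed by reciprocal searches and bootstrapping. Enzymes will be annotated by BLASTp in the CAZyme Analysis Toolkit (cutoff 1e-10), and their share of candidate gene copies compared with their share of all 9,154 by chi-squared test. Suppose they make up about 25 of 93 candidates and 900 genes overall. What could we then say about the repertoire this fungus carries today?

I get about 27% carbohydrate-active enzymes among the candidates, against 9.8% overall, or 25 copies where about nine would be expected. My first concern is that a few transferred genes might have duplicated. That would matter if I were counting transfer events, but the aim is the repertoire carried today, and every retained copy belongs to it. Duplication could explain how the share arose without making it false. It does weaken the independence assumed by the chi-squared test, so I wouldn't read that p value as showing that these enzymes transfer more often.

I also wonder whether the two sets are measured comparably. Both come from the same 9,154 genes and use the same annotation cutoff, so annotation errors should largely cancel. Enzymes with many homologues might yield better-supported trees, but they would have to be nearly three times as detectable to erase the enrichment, which seems unlikely among genes that all yielded trees. Genes without trees and undetected transfers remain outside the estimate.

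I would conclude that about 25 of the 900 analysed carbohydrate-active enzyme genes, or 2.8%, are associated with exchange with Colletotrichum, compared with about 1% of all analysed genes. These enzymes are thus roughly 2.7-fold overrepresented among present-day candidate copies, although they form a small part of the whole repertoire, about 97% of which shows no detected association. The counts support that description, while the number and direction of the transfers must come from the trees.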